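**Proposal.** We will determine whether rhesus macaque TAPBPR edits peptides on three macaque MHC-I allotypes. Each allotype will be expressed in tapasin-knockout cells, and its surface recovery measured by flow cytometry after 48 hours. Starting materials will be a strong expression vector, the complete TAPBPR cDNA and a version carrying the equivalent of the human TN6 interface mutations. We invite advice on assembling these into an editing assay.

**Review.** The likely comparison rests on a mutant whose inactivity has not been measured in this readout. Interventions that look complete on paper often leave working protein, and a system with ample capacity then carries on much as before. In mouse kidney, for a different reason, the transporter LAT4 persists for weeks after its gene is deleted, so early tests risk underrating it. Here, residual function in a heavily expressed mutant could erase its difference from wild type, and the authors would wrongly dismiss editing.

Human TN6 gives grounds for concern. It cannot bind folded MHC-I, but with its native membrane anchor and tail it restores surface HLA-A\*02:01, probably by supporting molecules that are still folding. Rescue becomes TN6-sensitive when the luminal domain is carried to the surface on the HLA-G transmembrane domain.

Whether the macaque proteins behave alike needs testing. I recommend making wild type and mutant in both formats and comparing them with empty vector for every allotype. Use the chimera wherever wild type rescues and the mutant does not. Where both rescue, or neither does, assay peptide exchange with purified ectodomains instead.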